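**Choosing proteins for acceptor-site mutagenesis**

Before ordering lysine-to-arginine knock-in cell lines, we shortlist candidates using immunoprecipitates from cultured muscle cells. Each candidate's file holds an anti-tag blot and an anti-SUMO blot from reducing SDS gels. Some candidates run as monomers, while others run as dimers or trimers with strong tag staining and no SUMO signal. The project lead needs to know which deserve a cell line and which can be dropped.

Convert SUMO-negative oligomers to monomers and probe again before dropping them. SDS-resistant assemblies can conceal SUMO while their tags remain detectable.

1. Immunoprecipitate with NEM to retain SUMO. Divide the beads equally, reserving one routine preparation to reveal any modified monomers already present.
2. **Incubate the rest at length in reducing 2× SDS loading buffer**, because ordinary preparation may leave epitopes buried. No universal condition exists, so explore 5, 15, 30 and 60 minutes at 95°C, or cooler and longer if the protein deteriorates.
3. Select the mildest nearly complete conversion on a tag blot. Require increased monomer, since oligomer loss alone could be degradation.
4. Probe treated and routine samples together for tag and SUMO. Released conjugates should stain with both, about 15–20 kDa above the monomer per SUMO.
5. Shortlist candidates whose signal is sensitive to SUMO protease, which confirms specificity. Record a negative only after successful dissociation and detection of a SUMO-positive control.

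Masking is sparsely documented, so check each candidate rather than assuming it occurs.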